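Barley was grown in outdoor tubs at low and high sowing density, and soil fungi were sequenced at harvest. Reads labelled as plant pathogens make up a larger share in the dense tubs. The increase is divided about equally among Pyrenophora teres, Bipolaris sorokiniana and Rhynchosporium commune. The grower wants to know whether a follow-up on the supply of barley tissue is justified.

The natural first move is to compare summed pathogen shares. Each fungus multiplies on its own host and sheds DNA into soil, so the total is P = Σpᵢ, whatever those hosts are. Hence ΔP = ΣΔpᵢ, and taxon i contributes Δpᵢ/ΔP. One parasite of overlooked moss could therefore supply most of a difference, despite weeding or its absence from unplanted tubs, which would call for refitting without it. Here, however, each term is about a third, and all three fungi attack barley. Keep the total, model it against density as usual, and proceed to test tissue supply.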